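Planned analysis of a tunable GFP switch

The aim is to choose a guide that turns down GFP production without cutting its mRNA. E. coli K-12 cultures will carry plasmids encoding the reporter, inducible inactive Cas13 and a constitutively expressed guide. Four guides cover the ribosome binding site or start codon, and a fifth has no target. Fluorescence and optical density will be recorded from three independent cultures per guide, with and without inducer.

Guide location can limit translation blocking in mammalian cells, where U6 transcripts are mostly retained in the nucleus, away from cytoplasmic Cas13. The remedy there is a modified U1 cassette that yields capped, exported guides. E. coli has no nucleus, so our guides are made in the compartment where translation occurs, and the existing constructs are appropriate.

We will subtract blanks, divide fluorescence by optical density and express each value relative to the non-targeting control at matching induction. We will select the strongest repressor that leaves growth unaffected.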